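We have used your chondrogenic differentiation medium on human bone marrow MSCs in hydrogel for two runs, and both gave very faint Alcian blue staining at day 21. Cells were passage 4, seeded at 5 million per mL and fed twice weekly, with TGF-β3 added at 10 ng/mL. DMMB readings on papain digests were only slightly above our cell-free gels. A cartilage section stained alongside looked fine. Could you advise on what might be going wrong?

Low seeding density is the likeliest cause. Your DMMB results and staining control point to little matrix in the gels.

1. Increase to 20 million cells/mL and feed three times weekly, allowing at least 1 mL per million cells.

2. The TGF-β3 may have lost activity. Reconstitute a new vial as directed with carrier protein, and add it fresh from single-use aliquots. Confirm that the complete medium includes dexamethasone and ascorbate.

3. The cells may respond poorly, so try an earlier passage or another donor.

4. The gel may compromise survival or leak matrix. Check live/dead staining and DMMB on spent medium. If cells expanded serum-free are dying in agarose, try including 5% of their defined expansion medium throughout, since serum-free induction medium alone may not sustain them.

Run 250,000-cell pellets alongside for 21 days. Good pellets implicate the gel, density or survival after encapsulation. If proven cells also fail with fresh TGF-β3, send us the medium lot number.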